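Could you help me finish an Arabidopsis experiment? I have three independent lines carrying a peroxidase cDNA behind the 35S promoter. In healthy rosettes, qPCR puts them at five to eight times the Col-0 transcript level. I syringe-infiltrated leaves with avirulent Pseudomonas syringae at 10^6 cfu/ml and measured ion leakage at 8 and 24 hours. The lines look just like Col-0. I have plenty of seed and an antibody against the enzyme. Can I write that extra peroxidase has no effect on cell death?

Not yet. You first need to show that there was extra peroxidase in the leaves that were leaking ions. Within about a day of infiltration, 35S output may drop, stay level or climb. Infection may also induce the native gene until Col-0 has nearly as much transcript as your lines. Healthy rosettes reveal neither change.

Labs disagree about the 35S response for unknown reasons, and evidence for a drop is thin, so test your own construct as follows.

1. Repeat the experiment with Col-0 and at least two lines. Give each an untreated baseline, mock infiltrations and bacterial infiltrations.
2. Harvest the infiltrated leaves at 8 and 24 hours, and add a harvest between 14 and 20 hours. Keep the early sample, because nobody knows when a change might begin. Split each leaf between ion leakage and expression assays. This matching of tissue and time matters most.
3. Measure transcript and protein, since synthesis and turnover can both shift. Your primers and antibody must detect both native and transgenic products. Normalise to references you have shown to be stable during infection, never to another 35S reporter.
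4. At each time, calculate overexpression as infected line divided by infected Col-0. Your claim rests on this ratio. Also calculate retention as infected line divided by mock-treated line, which shows how infection changed the level.
5. If you later draw conclusions about uninfiltrated leaves, assay those separately.

If the protein stays well above infected Col-0, you can report that extra peroxidase did not detectably alter leakage in those leaves at those times. If the advantage disappears, the missing phenotype may simply reflect too little extra enzyme, and your question remains open.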